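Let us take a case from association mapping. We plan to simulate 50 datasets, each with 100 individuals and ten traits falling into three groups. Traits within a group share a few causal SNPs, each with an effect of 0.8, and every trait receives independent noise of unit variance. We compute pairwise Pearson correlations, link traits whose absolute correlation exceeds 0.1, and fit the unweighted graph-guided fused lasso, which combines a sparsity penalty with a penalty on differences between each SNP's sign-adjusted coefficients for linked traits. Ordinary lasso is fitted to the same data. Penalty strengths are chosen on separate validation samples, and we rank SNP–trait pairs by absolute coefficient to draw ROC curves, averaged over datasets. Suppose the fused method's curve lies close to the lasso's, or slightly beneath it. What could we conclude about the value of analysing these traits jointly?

The fusion penalty helps when linked traits share causal SNPs. In the unweighted version, every edge pulls equally hard, however weak the correlation behind it, so we must ask which edges our threshold admits. With 100 individuals, the correlation between unrelated traits has a standard error of about 0.1, and roughly a third of such pairs will pass. With groups of three, three and four, we expect around ten false edges among the 33 between-group pairs, alongside at most 12 true ones.

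These false edges shrink real effects and spread them to unaffected traits. Validation will then tend to favour weak fusion, returning us to something near the lasso, and averaging over 50 datasets will not remove the handicap.

We could therefore conclude only that unweighted fusion over this noisy graph gives no gain. To judge joint analysis, we should repeat the comparison with a threshold near 0.3, with correlation-weighted edges, and with the true graph as a benchmark. Given the shared effects, we would expect a cleaner graph to outperform the lasso.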